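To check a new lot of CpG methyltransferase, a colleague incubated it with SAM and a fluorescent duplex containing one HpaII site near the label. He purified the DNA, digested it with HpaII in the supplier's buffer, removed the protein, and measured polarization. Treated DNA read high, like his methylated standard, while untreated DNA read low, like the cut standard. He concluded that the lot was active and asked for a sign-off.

His conclusion stands. Polarization can hide methylation when detection relies on tandem GST-MBD1, which binds almost indiscriminately at 150 mM NaCl without competitor DNA. That protein calls for about 400 mM NaCl, at 1.5 µM, to separate fully methylated from hemimethylated probes, although results vary between labs and users should check with standards.

Here, the signal comes from protection against cutting, and no binding protein is present during the reading. His standards also separate properly. He should keep the supplier's buffer, record the lot as active, and start using it.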